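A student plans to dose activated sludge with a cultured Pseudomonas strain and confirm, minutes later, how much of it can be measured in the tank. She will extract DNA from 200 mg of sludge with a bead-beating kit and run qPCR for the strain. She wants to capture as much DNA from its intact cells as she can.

**Where does her signal come from?** It comes from whatever DNA survives extraction. On average, newly added cells yield less when sludge is lysed whole than when they are separated first.

**What should she do?** She should wash with PBS-EDTA, then trypsin followed by inhibitor, spinning each wash at 500×g. She then pellets the supernatants at 10,000×g and bead-beats pellet and solids together. With sediment, she would omit the solids.

**Should she switch outright?** Labs report differing outcomes, so she should compare native 16S yields against washed sludge lysed whole, and switch if separation wins.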